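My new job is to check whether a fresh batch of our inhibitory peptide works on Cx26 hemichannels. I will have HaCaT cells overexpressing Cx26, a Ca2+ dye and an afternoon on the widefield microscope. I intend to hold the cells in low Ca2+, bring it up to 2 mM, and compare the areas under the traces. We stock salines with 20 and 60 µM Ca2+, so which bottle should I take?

My instinct says 20 µM, since less Ca2+ opens hemichannels. But I am measuring area, and much of that comes from the broad wave after the first spike. These cells make the wave from 60 µM and lose it from 20 µM. With so little signal left to inhibit, I could reject a perfectly good batch. I will take the 60 µM bottle, equilibrate for 15 minutes at room temperature, and record a baseline plus ten minutes at 2 mM, running the peptide alongside untreated dishes and dishes with a validated blocker.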